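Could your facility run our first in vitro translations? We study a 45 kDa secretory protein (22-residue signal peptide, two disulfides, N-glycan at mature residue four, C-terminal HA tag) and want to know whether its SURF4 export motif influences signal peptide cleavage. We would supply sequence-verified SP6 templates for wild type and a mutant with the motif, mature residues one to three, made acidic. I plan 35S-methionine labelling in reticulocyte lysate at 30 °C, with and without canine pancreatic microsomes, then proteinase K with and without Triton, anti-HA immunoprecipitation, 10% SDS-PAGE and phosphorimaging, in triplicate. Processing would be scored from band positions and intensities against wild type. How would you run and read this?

Let's sketch the lanes and see whether a convincing gel could give us the wrong answer. Without microsomes, we get the precursor at about 45 kDa. With them, cleavage removes roughly 2.4 kDa, while core glycosylation adds back roughly 2 to 3 kDa. Fully processed protein could therefore run almost on top of untouched precursor, especially on a 10% gel.

Proteinase K helps by removing untranslocated material, and Triton confirms that protection depends on membranes. But protection tells us where a chain is, and an uncleaved chain can be protected too. The mutation makes this harder, because the acidic residues sit beside both the cleavage site and the glycosylation site and could affect either, though labs have had mixed results on whether such residues reduce glycosylation. Moreover, an uncleaved signal peptide may hold residue four too close to the membrane to be glycosylated. An uncleaved, unglycosylated mutant could then look just like cleaved, glycosylated wild type, with every control behaving.

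The other worries carry less weight. The disulfides may form poorly in reducing lysate, but cleavage generally precedes folding. The C-terminal HA tag survives cleavage, so we should recover both forms. Losing the initiator methionine lowers the signal predictably and equally for both constructs. Microsomes won't reproduce SURF4-dependent export, but we are asking about the motif's effect on cleavage, which they can report.

I would run your plan with two additions. First, treat half of each immunoprecipitate with Endo H, so that mobility reflects cleavage alone. Second, translate a signal-free version of each construct as a size marker, since acidic substitutions can themselves shift migration, and run the gel until each marker separates from its precursor. We would then score the cleaved fraction in protected, deglycosylated material, using the lanes without protease to recognise any trimming. I am fairly confident that band positions would otherwise risk hiding a real cleavage defect or suggesting a false one.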